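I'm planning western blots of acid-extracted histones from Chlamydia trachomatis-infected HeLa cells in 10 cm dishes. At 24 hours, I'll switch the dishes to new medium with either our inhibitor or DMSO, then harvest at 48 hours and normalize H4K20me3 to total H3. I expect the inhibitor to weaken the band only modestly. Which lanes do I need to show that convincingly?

The lane you are missing is an infected dish left untouched. New medium at 24 hours itself partly suppresses late hypermethylation, so your DMSO comparison would be fair but offer less signal to reduce.

Skip the switch. Mix inhibitor or DMSO into a little of each dish's own medium and return it. Run inhibitor, DMSO, untouched and medium-change-only lanes, each with a mock-infected partner. This dosing route is a reasoned precaution, so confirm that DMSO matches untouched before judging the inhibitor. The medium-change lane shows what feeding would have cost.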